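Delay and failure give the same reading until enough time has passed.

The motor protein ACF shifts DNA-wrapped particles along their DNA. With little motor present, a particle damaged on one side can appear parked at the midpoint, probably because equilibrium comes slowly. Sampling over days shows it heading for the far end.

Similarly, lymphoblastoid cells given oestradiol for one day can show toxicity without detectable chromosome damage. A second day uncovers that damage, possibly because their division is delayed. In each case something visibly happens early, which makes an incomplete experiment feel complete.

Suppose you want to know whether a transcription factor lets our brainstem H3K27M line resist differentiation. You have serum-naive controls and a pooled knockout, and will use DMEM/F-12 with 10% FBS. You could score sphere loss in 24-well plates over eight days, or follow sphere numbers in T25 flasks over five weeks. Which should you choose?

Here the persuasive early event is flattening and death, which affects both genotypes. Like the onward sliding or the chromosome damage, the informative event comes later, when controls may grow spheres again. The plates would understate the gene's contribution, so use flasks.

1. Seed one million cells per T25. Resistant cells are rare, so numbers matter as well as time.
2. Replace half the medium twice weekly, returning floating cells. Do not passage or discard dying cultures.
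3. Image weekly, and count floating spheres at weeks four to five, fixing the day with a control pilot.
4. For expression, continue to week ten and harvest spheres apart from adherent cells, since adherent controls can silence the factor and resemble knockouts.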